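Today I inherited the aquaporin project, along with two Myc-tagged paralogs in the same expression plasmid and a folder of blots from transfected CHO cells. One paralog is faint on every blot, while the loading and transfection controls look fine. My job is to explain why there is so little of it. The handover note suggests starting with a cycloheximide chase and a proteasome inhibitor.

I should first try both paralogs in another plasmid with a different 5′ untranslated region. It is tempting to think the shared backbone cancels out, but it could be throttling just one coding sequence, and those controls would still look fine.

I'll keep the tags and Kozak sequences, blot all four constructs together within the linear range, and compare the loading-corrected faint/strong ratio between plasmids. If it moves close to one, I have no inherent defect to chase. If the gap holds, mRNA and degradation experiments become worth my time.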